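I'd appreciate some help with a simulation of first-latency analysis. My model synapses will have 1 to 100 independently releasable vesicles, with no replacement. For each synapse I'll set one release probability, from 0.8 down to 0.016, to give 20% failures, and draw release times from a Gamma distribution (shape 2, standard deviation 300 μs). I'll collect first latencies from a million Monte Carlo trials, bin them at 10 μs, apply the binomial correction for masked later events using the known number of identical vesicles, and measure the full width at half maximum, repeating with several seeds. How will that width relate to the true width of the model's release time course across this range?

Let F(t) be the cumulative Gamma distribution, p the release probability per vesicle and N the number of vesicles. One vesicle has not released by time t with probability 1 − pF(t). Because the vesicles are independent and identical, the probability of no release at all by then is S(t) = [1 − pF(t)]^N.

Your first latencies estimate S(t) directly, provided the failures stay in the denominator. The binomial correction inverts this to give pF(t) = 1 − S(t)^(1/N), and differencing across bins recovers the release time course. This is exact for your model at every N. With one vesicle nothing is masked and the correction changes nothing. With 100 vesicles, about 1.6 are released per trial and the raw first-latency histogram narrows to roughly 330 μs, but the correction restores the hidden later events.

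For the true width, a shape of 2 and a standard deviation of 300 μs give a scale of 212 μs. The curve peaks at 212 μs and crosses half maximum at about 49 and 568 μs, so its full width is about 519 μs.

The remaining question is whether the correction amplifies noise in the tail, where fewer trials are still waiting for their first event. With 20% failures, S(t) never falls below 0.2, so the amplification is at most about fivefold. Even at N = 100, a million trials leave roughly 4,000 events per bin at the late half-maximum crossing. That means counting noise of about 1.5%, or roughly 5 μs in the crossing time. Your 10 μs bins add little error if you interpolate.

The corrected width will therefore match the true width, about 520 μs, across the whole range from 1 to 100 vesicles, with scatter of roughly 1–2% between seeds and no meaningful trend with vesicle number.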